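## What to expect

Serum-grown mouse myoblasts form large αVβ5 integrin networks within one to three days on fibrillar collagen I. On vitronectin, the usual coating, expect focal adhesions at one day, small plaques around four days and networks by about ten, so a short experiment risks missing them. About four-fifths of network area lacks clathrin, so outlining networks by clathrin misses most of their area.

Collagen is the best bet for a short experiment, and the coating is the likely reason for the earlier networks, though the mechanism is unknown. These timings are not a like-for-like comparison: networks may appear on vitronectin well before day ten, and clone differences or β5 integrin overexpression may contribute to the speed on collagen. Collagen does give networks by three days without β5 overexpression.

## Prepare the collagen

Chill the coverslips and reagents. On ice, mix eight volumes of rat-tail collagen I with one volume each of 10× DMEM and 10× reconstitution buffer. Check that the pH is near 7.4. The first concentrations to try, from standard practice, are 3–4 mg/mL collagen stock and a final 26 mM sodium bicarbonate and 20 mM HEPES.

Centrifuge at 9,000 g for 3 minutes at 4 °C. Spread the solution very thinly, since TIRF microscopy reaches only 100–200 nm. Leave the coverslips on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂. Keep them wet and seed cells in DMEM with 10% serum.

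## Identify the networks

Look for interconnected structures containing αV and stonin1 but lacking the focal adhesion protein vinculin. Stonin1 also marks plaques and retraction fibers, so use shape to distinguish them. Outline each network first, then calculate clathrin coverage as the clathrin-positive area inside it divided by its total area.

Use Matrigel and β5 knockdown as negative controls. At 24 hours, Matrigel suppresses these adhesions while sparing clathrin-coated pits; confirm this in longer cultures. Losing β5 makes stonin1 diffuse.

## How far it holds

The timings apply to serum-grown C2C12 cells. Networks also form in a human retinal pigment epithelial line and in primary fibroblasts, myoblasts and astrocytes. Vitronectin at 5 µg/mL remains suitable for focal adhesions, small plaques and long cultures.

If you use other cells, serum-free medium or non-fibrillar collagen, or need to claim that collagen is faster, check the timing first. Seed one batch without β5 overexpression at equal density on both coatings, and score the fraction of cells with networks at 24, 48 and 72 hours.

By default, seed on fibrillar collagen I, fix at 72 hours, outline networks by αV and stonin1, and measure clathrin separately.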